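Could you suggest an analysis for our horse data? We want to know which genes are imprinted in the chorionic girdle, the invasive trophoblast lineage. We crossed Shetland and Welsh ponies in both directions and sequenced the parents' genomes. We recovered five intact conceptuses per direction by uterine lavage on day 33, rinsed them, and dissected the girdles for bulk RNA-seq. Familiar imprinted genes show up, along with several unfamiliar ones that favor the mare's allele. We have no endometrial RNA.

Reciprocal crosses reveal imprinting when the RNA comes from the offspring's own cells, because an imprinted gene follows the parent while a genetic effect follows the allele. Your material meets that condition.

The reasoning fails in samples taken after trophoblast has invaded. Maternal cells at the boundary then cling to the fetal tissue, and their genes can look imprinted even after correction against bulk uterine tissue, in which those cells are scarce. The equine girdle does not invade until about days 36 to 38. Yours came from unattached day 33 conceptuses that were flushed out whole, so there was no such boundary to carry along. The standard analysis will do.

1. Use the parental genomes to select sites where you can tell which allele each conceptus received from which parent. Align in a way that avoids favoring the reference allele, and total the informative reads for each gene.

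2. For each autosomal gene, calculate the Shetland allele's share in conceptuses with Shetland dams, then subtract its share in those with Shetland sires. Zero means no parental preference, 1 means wholly maternal expression, and −1 means wholly paternal expression.

3. Test the difference with conceptuses as the replicates, and control the false discovery rate. Require an absolute score of at least 0.4 and agreement among individuals. Since ponies are outbred, check that the preference follows the parent across informative families.

4. Use the familiar imprinted genes as positive controls, and handle the X chromosome separately.

5. Report the genes that pass as showing imprinted expression in day 33 girdle, applying the same threshold to maternal and paternal calls. Mark genes without informative variants as untested.

You do not need to collect endometrium, subtract a maternal contribution, or localize the transcripts before making these calls. If your unfamiliar genes meet the criteria, include them with the rest.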